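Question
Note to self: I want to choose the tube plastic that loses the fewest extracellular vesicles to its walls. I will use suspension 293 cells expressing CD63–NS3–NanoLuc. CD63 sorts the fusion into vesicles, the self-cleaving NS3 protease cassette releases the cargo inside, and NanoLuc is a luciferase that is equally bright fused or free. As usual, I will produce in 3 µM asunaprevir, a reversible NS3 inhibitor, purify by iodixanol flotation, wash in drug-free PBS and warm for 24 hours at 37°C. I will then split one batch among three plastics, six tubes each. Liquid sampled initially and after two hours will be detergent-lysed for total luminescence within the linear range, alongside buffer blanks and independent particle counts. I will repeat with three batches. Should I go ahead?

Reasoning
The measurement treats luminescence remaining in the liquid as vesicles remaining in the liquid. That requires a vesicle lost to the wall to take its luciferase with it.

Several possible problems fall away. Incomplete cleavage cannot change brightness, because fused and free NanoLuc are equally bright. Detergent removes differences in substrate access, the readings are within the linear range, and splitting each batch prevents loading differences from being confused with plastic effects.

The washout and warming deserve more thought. They are meant to free NanoLuc from CD63, and nothing in the plan shows how far that happens. Does the ranking depend on it? Tethered enzyme travels with the membrane, while released enzyme stays in the lumen, because a folded protein of about 19 kDa does not cross an intact bilayer. Either form leaves the liquid when its vesicle sticks to the wall, and both give the same light after lysis. The batch is also divided after warming, so every plastic receives the same mixture, whether cleavage is complete or negligible. Even cleavage during the two hours would leave the total unchanged.

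Enzyme outside vesicles could mislead, but flotation removes most soluble protein, and nothing stated suggests extensive rupture in PBS. To reverse the ranking, leaked enzyme would have to supply a substantial share of the signal and favour a different plastic. The independent particle counts already planned should then disagree with the luminescence.

Initial samples give each tube its own reference, six tubes show the handling scatter, and three batches show whether the order holds between preparations. The decision is to go ahead as written and choose the plastic that consistently retains the largest fraction of its starting luminescence, with the particle counts in agreement.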